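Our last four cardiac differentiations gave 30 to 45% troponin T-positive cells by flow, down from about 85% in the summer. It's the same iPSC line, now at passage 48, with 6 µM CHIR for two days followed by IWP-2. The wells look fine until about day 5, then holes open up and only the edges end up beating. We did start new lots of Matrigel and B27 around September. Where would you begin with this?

I'd begin with a CHIR titration, because my best bet is that 6 µM is no longer right for these cells. The window is narrow and shifts with growth rate, density and matrix, so either the extra passages or the new lots could have moved it. Holes followed by beating only at the edges fit a mismatch between dose and density. First, though, read the B27 label and confirm that it is the minus insulin version, since insulin in the early days suppresses cardiac specification.

The new lots are my next suspects. B27 varies enough to change both survival and the effective CHIR dose, and Matrigel protein concentration differs between lots, so the same dilution may now give a coat too thin to hold the sheet. Recalculate it from the certificate of analysis. Sheets that peel back while still alive point to the coating, whereas holes full of dead cells point to CHIR or the medium.

The third possibility is drift in the line. Faster growth than in the summer would be a clue, and would also leave your wells denser at day 0. Thaw an earlier vial now, test for mycoplasma, and check the current cells for karyotype changes and 20q11.21 gain, which routine banding misses.

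For the next run, test 4, 5, 6, 7 and 8 µM CHIR from fresh stock at roughly 70 and 90% confluence, with fresh IWP-2. Alongside, at 6 µM, swap the B27 and Matrigel one at a time for old or borrowed lots that work, and add the earlier passage once it has had two or three passages to recover. Photograph the wells on days 3, 5 and 7, and run flow around day 12.

If only the younger cells recover, retire this culture and bank more of them. If B27 is responsible, reserve a tested lot or move to CDM3. Lactate selection can enrich your current batches meanwhile, although it won't restore the yield.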